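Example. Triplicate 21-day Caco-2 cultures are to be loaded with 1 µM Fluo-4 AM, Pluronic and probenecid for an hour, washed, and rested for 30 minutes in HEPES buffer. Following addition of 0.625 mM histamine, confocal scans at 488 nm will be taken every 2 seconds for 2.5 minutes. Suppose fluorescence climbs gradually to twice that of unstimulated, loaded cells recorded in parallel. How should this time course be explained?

Several things besides calcium can brighten Fluo-4 over time. Residual AM ester can continue to hydrolyse, Pluronic can affect membranes, probenecid alters dye export, and repeated 488 nm scanning can stress cells. However, the 30-minute rest allows most hydrolysis to finish, and the parallel cells share the loading, buffer and illumination. These effects cannot readily produce a twofold difference between the groups.

Histamine also has chemistry of its own. The dihydrochloride adds acid, while the neutral base can enter cells and raise organelle pH. At 0.625 mM in ordinary 10 to 25 mM HEPES, the bath shift is only about a tenth of a unit or less, and Fluo-4 is too insensitive near neutrality for modest pH changes to double its signal. Pipetting can trigger calcium entry, but that usually gives an immediate transient, which a buffer addition would reveal.

The trace is best explained as a real histamine-evoked rise in cytosolic calcium, most likely through H1 receptors, store release and continued influx. A gradual climb is reasonable in a differentiated monolayer, where mixing, receptor access and asynchronous cell responses smooth the field average. The doubling refers to fluorescence and need not mean that calcium doubled. An H1 antagonist would confirm the receptor assignment.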